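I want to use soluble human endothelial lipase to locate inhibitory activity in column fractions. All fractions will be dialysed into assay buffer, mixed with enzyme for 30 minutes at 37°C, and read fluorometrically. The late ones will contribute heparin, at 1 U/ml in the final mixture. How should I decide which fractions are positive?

Elution salt is the usual worry, but your dialysis deals with that. Look instead at the warm hold, with an ingredient present in only some tubes. Proteins keep changing while they sit, and their surroundings can set the pace. Condensed protein droplets, for example, become harder to redissolve merely by ageing.

Your lipase loses activity as it sits, and heparin, for reasons unknown, speeds that loss. Late fractions could show about 40% apparent inhibition and send you chasing a protein that isn't there.

Expect this dose to shorten the half-life from roughly 25 minutes to 15. Score late fractions against enzyme in buffer with 1 U/ml heparin, warmed for the same 30 minutes, and early ones against an equally warmed heparin-free control. The same dose also blocks inhibition by ANGPTL3, so remove the heparin and retest before calling a late fraction negative.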